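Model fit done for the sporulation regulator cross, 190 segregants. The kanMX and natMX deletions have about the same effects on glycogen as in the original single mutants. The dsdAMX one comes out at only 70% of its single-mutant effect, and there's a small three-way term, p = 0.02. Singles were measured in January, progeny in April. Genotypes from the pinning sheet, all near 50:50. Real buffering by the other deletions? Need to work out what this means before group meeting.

I wouldn't call it buffering yet. My first suspect is wrong dsdAMX calls, since the genotypes come from the pinning sheet and D-serine growth can be less reliable than antibiotic resistance, even when the parental controls look right. Random errors at rate e multiply the effect by about 1 − 2e, so 15% miscalled in both directions would give 70% of the effect, keep the ratio near 50:50 and leave the other two effects intact. Errors that depend on the other deletions could also create the three-way term.

Next is January versus April. A general scale change should have shrunk all three effects, but this deletion could be especially sensitive to medium or harvest time. I should also check the model coding, since with interactions included, a main effect can mean either the effect in wild type or an average across backgrounds.

The quickest check is to plot glycogen for all eight genotypes, looking for segregants that sit with the opposite dsdAMX class. Buffering predicts a full effect in the dsdAMX-only progeny and a smaller one in combinations. Then I'll PCR both alleles at that locus in all 190, using the stocks I phenotyped, and spot-check the antibiotic loci in about 30. I'll retest mismatches from single colonies, leave unresolved calls missing and refit. If the calls hold, I'll measure the original singles, wild type and verified progeny together.

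For group meeting, I'll say that two effects reproduce and the third is smaller, pending those checks. One small term at p = 0.02 among seven tested is weak evidence.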